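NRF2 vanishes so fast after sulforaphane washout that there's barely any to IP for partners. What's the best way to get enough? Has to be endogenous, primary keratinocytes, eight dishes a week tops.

Block its degradation during the washout. I'd use MLN4924 (pevonedistat) at about 1 µM, added for the last hour of sulforaphane and kept in the washes and chase medium. It shuts down cullin ligases, including CUL3-KEAP1, so NRF2 persists and can still bind KEAP1. If you don't need the washout itself, three to four hours of MLN4924 alone should give you plenty, or just harvest in sulforaphane.

Use 10 µM MG132 instead if you want partners that recognize ubiquitinated NRF2, since MLN4924 will lose those. Either drug raises NRF2 artificially, so confirm hits with a short, inhibitor-free washout, crosslinking with 1 mM DSP if needed. Do the same before ruling out a candidate tested only in MG132-treated cells, since proteasome inhibition may weaken an interaction even when NRF2 and KEAP1 come down well.

Spend one dish's worth of cells on a small-well pilot at 0, 15, 30 and 60 minutes, with and without inhibitor. NRF2 runs around 100 to 110 kDa, well above its predicted size. Then pool your dishes into just two conditions, aiming for 1 to 2 mg per IP and allowing for an IgG control. Snap-frozen pellets can be banked across weeks.

Lyse cold in a small volume with protease inhibitors, MG132, Benzonase and magnesium, because much of the stabilized NRF2 is nuclear and easily discarded with the pellet.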